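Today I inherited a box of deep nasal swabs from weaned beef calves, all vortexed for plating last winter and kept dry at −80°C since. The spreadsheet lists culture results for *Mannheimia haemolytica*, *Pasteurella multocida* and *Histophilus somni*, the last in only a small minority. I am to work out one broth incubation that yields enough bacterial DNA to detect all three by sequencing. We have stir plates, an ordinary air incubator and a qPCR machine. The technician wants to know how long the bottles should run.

I need to pick the time from a separate curve for each species, drawn from swabs that were culture-positive for that species. Stopping when total growth flattens would be easier, but that curve mostly follows the abundant organisms. I expect *M. haemolytica* to level off around 8 hours and total 16S around 10, while the other two peak nearer 14. An early stop could cost me severalfold in *H. somni* signal.

I will keep *H. somni* on the panel despite our incubator. It is known for needing CO₂ and supplements in pure culture, yet it can increase from dry-frozen swabs in aerated broth. The reason has not been established.

First, I will select positives and negatives for each species, reserving others for validation. Each head goes into its own 14 mL of brain heart infusion with 1% glucose, stirred hard at 35°C under a breathable seal.

Next, I will pellet 1 mL at the start and every two hours from 8 through 16, extending the series in a repeat if anything is still climbing. Each extract gets the three species assays and 16S. Loading equal DNA tells me each target's share, so copies per milliliter would require correcting for dilution and extraction yield.

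Then I will plot by original culture status. Most of this box is negative for *H. somni*, and an overall median would bury the few curves that matter. Negatives can give signal too, so I must see the groups separate.

Finally, I will take the hour when the three targets are jointly highest and test species-specific read cutoffs on the reserved swabs.

The technician can pencil in 14 hours, though the evidence for that is thin until our curves confirm it. My report will explain that proportions after incubation do not measure abundance in the calf.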